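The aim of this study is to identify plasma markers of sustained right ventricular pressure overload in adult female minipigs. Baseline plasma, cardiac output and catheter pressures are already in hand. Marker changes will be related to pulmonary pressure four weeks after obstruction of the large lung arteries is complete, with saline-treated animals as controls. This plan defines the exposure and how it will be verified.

Because clot lyses and beads settle distally, the exposure will be long silk alone. Each session will deliver approximately 15–30 size 0 strands, each 15 cm long and separately flushed with saline, subject to hemodynamic stopping rules. Three weekly sessions will target the left, right and left lungs, preserving the right cranial lobe.

The expected mean pressure, roughly 50 mmHg, rests on sparse evidence in young males. A pilot will therefore check pressure and proximal plugging in our females before marker analysis. Inflammatory markers will be interpreted cautiously because silk provokes a foreign-body reaction.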